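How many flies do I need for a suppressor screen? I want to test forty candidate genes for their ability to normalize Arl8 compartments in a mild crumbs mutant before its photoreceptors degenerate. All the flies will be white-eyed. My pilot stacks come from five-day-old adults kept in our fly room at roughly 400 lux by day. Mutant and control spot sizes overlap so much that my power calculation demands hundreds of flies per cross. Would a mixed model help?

Redo the pilot before sizing the screen, because you may have had almost no phenotype to suppress. The enlargement depends on light, and 400 lux is probably too little. No statistical model can recover a change that was never induced.

Give adults five days of 12 hours at 2,100–2,500 lux and 12 hours in darkness, at 25°C with carotenoids in the food. Meter every rack position, since a shaded vial could masquerade as a suppressor. Dissect six hours after dawn. Controls should have rows of Arl8 compartments beside the rhabdomere bases, and mutants should have larger, brighter compartments with intact rhabdomeres by phalloidin. The lowest effective brightness is unknown, so use those rows to judge your lamps.

Normalize spot size to the same run's control mean and reduce the stacks to one value per fly. For 80% power at a two-sided 5% level, you need roughly n = 16 × (s/d)² flies per group, where s is the between-fly standard deviation and d is the smallest rescue worth detecting. Correcting for forty comparisons roughly doubles that. Check rhabdomeres in every cross, since added mutations may hasten damage.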